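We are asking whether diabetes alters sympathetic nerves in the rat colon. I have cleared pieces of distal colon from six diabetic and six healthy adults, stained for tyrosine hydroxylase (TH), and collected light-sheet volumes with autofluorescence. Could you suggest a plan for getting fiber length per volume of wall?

Before tracing, establish that each wall is all there. Colon can shed its outer muscle and myenteric plexus during handling with hardly a sign in micrographs, and the lost fibers would read as neuropathy.

Code the samples, render autofluorescence and TH as 3D surfaces, and search every side for exposed submucosa. Trace only where the myenteric and submucosal plexuses are both complete, keeping faint areas whose layers are intact. Leave TH displayed while clipping off the bright incoming nerve bundles, because an autofluorescence outline can retain them. Divide length by the remaining volume.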